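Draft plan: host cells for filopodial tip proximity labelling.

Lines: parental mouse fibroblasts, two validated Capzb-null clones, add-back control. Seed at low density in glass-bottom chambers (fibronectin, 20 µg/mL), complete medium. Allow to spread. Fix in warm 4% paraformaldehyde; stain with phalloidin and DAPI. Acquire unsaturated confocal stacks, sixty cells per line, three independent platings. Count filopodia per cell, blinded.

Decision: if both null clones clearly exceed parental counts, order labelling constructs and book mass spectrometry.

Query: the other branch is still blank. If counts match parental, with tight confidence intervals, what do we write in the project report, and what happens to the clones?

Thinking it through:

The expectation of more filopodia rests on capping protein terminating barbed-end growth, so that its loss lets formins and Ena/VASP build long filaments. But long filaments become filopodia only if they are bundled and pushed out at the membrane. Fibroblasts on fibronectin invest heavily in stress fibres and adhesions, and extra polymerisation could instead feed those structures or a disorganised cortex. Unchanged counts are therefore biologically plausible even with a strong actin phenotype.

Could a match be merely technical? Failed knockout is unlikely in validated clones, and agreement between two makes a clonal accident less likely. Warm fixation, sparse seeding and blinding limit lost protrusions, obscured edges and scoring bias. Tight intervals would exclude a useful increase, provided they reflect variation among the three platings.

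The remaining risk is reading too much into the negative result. If fibronectin steers the extra actin into stress fibres and adhesions, would the same clones make filopodia with less to grip? The plan contains only one surface, so no confidence interval can answer that.

The outcome could not be predicted with confidence, but it has been observed experimentally. Capping protein null fibroblasts on fibronectin have more and larger focal adhesions, dense stress fibres and no extra filopodia. On bare glass or poly-L-lysine they adhere poorly and form numerous filopodia. The adhesion changes are the firmer part, while evidence for the filopodia is qualitative and thin. One suggestion is that strong spreading raises membrane tension until filopodia cannot push out, but that remains untested.

The branch should therefore read: "Counts matched parental on fibronectin. Because strong adhesion can mask filopodia in these cells, suitability is undecided and both clones remain in use."

Next, seed all four lines sparsely on uncoated glass, poly-L-lysine and fibronectin. For poly-L-lysine, 0.01% for 30 minutes followed by water rinses is a usual starting point. Keep serum constant, since it can make glass more adhesive, and fix gently so that weakly attached cells are counted. Calculate the null minus parental difference on each surface. Constructs and mass spectrometry go ahead if both clones show a clear excess on either weak surface.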